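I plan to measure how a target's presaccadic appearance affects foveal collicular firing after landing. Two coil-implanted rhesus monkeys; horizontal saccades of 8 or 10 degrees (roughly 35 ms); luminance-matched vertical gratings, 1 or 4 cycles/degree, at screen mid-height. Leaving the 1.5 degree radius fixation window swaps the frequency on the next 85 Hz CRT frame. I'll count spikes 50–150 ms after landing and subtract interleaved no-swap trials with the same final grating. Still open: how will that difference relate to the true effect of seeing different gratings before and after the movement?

A search coil reports eye position with a delay of only a millisecond or two. An 85 Hz CRT starts a frame every 11.8 ms and draws from top to bottom, reaching mid-height roughly 6 ms later. The swap time is therefore the sum of the time to leave the window, the wait for the next frame and half a scan.

The possibility to check is that these delays push the swap to landing. Neurons would then see one grating replace another on a nearly stationary retina, and the resulting transient would survive subtraction because no-swap trials lack it.

An 8 or 10 degree saccade covers its first 1.5 degrees in roughly 10 ms. Adding about 1 ms for detection, 0–12 ms of waiting and 6 ms of scanning puts the first new image at roughly 17–29 ms, ahead of landing at 35 ms. The last old image is drawn one frame earlier, at roughly 5–17 ms, with the target still several degrees from the fovea. Even for the latest swaps, the eye moves several degrees between those two images, at hundreds of degrees per second and perpendicular to the bars. The old grating is thus never shown on the landed fovea, and there is no stationary image change to respond to.

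The difference should therefore be a good estimate of the true effect of seeing different gratings before and after the movement, without appreciable inflation from the swap itself. Both trial types bring the same final grating into the receptive field, mean luminance is matched, and interleaving shares slow changes in excitability between them. The 50–150 ms window captures the visual response after landing. For each final grating, a positive difference means that a mismatched presaccadic appearance increases firing relative to a matched one, and a negative difference means that it reduces firing.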